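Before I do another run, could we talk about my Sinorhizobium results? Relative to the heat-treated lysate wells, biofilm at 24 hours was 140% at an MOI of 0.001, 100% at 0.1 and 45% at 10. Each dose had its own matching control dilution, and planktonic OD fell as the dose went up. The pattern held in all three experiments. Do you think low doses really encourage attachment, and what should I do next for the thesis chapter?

The increase is probably real, given three consistent experiments, and low phage doses do stimulate biofilm in several bacteria. For now, though, call it increased biofilm biomass, because a 24-hour reading doesn't measure attachment.

Check your baseline first. Heated lysate can itself increase biofilm, so your 100% could hide stimulation and your 45% overstate the reduction. This varies between systems, so compare raw control readings across dilutions and against cultures given an equal volume of plain medium.

My best bet for the increase is that limited lysis releases DNA and debris that help survivors stick and also take up stain. Next would be extra polysaccharide production, followed by selection of stickier resistant variants.

I would repeat with both controls and MOIs of 0.0001, 0.001, 0.01, 0.1 and 10, sampling separate plates at 2, 8, 24 and 48 hours. Measure staining, viable attached cells and phage titre, since amplification soon changes the dose. More attached cells early would support attachment, while more stain without more cells suggests matrix or debris.

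In the same run, add DNase I at about 100 µg/mL from the start to a set of low-dose and control wells. If the excess disappears, DNA is implicated. If it persists, compare calcofluor staining, which detects succinoglycan, and test about ten purified survivors for resistance and phage-free biofilm formation.

For the chapter, plot each experiment separately and analyse log ratios to the plain-medium controls, with heated lysate as a separate treatment and experiments as your replicates. Show planktonic OD alongside, since dividing by it inflates values after lysis. The dose response plus one tested mechanism would make a solid chapter.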